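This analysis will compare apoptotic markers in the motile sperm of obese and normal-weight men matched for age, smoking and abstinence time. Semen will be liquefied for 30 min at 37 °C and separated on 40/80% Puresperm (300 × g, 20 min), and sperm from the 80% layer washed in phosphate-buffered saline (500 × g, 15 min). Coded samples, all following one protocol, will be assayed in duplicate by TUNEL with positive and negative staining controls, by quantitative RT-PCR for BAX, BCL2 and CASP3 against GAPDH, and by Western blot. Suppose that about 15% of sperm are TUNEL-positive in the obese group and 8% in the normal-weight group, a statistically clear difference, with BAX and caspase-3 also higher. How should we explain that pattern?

A density gradient separates sperm mainly by how compact they are. Mature cells with well-condensed chromatin, which also tend to be the motile ones, pass into the 80% layer, while most immature or dead sperm, leukocytes and seminal plasma stay above it. The assays therefore describe the better part of each ejaculate. TUNEL labels DNA strand breaks, BAX promotes the mitochondrial pathway of apoptosis, BCL2 opposes it, and caspase-3 acts downstream.

Centrifugation can stress sperm, so we should consider whether preparation could have produced these signs. To create the difference, it would have to add about seven percentage points more TUNEL-positive cells in one group than in the other. These are gentle, routine spins totalling 35 minutes, and gradient preparation usually lowers the proportion of fragmented cells. Both groups also receive the same treatment under code, so any small background from handling is shared. Furthermore, mature sperm are essentially inactive in transcription and cannot respond to a spin by making more BAX or CASP3 message. Handling is therefore not a credible explanation for a near doubling accompanied by higher apoptotic markers.

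We will read the result as a real difference between the groups: motile sperm from obese men carry more DNA fragmentation, about 15% against 8%, together with a more pro-apoptotic molecular profile. Higher BAX and caspase-3 are consistent with greater engagement of the mitochondrial pathway during sperm production or maturation, with affected cells surviving into the ejaculate. Oxidative stress, inflammation, altered hormones and higher scrotal temperature are plausible links to obesity, although this comparison does not distinguish among them.

The report will conclude that, in men matched for age, smoking and abstinence time, obesity is associated with increased apoptotic markers even in the sperm fraction most likely to be used for fertilisation.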